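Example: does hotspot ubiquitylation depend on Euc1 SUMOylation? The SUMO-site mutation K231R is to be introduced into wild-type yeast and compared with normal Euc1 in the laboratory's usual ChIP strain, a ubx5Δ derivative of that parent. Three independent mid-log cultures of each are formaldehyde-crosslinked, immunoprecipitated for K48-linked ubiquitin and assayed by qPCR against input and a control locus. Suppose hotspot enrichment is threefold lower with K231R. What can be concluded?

The strains differ in two ways: the K231R cells have Ubx5, while the cells with normal Euc1 lack it. Could the deletion alone produce the difference? Ubx5 is an adaptor that helps Cdc48 extract ubiquitylated proteins from chromatin, so losing it should let K48-linked conjugates accumulate. That raises the reference signal and makes the mutant look low, even if K231R does nothing. A threefold effect from impaired clearance is quite plausible.

Had both strains carried ubx5Δ, the boost would have been shared. Here it falls on one side only. Normalising to input and a control locus cannot remove an accumulation specific to hotspots, and three cultures simply reproduce the same confounded comparison.

The drop could therefore come from K231R, from the presence of Ubx5, or from both, and it does not establish a dependence on Euc1 SUMOylation. Introduce K231R into the ubx5Δ strain, or compare the existing mutant with its wild-type parent, and repeat the ChIP.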